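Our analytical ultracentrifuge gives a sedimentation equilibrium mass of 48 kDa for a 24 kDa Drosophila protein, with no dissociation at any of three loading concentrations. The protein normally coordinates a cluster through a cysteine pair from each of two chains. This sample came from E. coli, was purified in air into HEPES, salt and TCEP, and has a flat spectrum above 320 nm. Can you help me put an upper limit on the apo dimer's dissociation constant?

Nothing in your preparation was designed to remove metal from those cysteine pairs. Zinc could clamp them together, tolerate TCEP and leave the spectrum flat. The centrifuge weighs the complex accurately but cannot reveal what joins it, so your limit might describe a metal-bound artifact.

Treat a sample with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, at room temperature overnight. Exchange it into degassed, metal-free reducing buffer, since the chelator absorbs in the ultraviolet. Spin it beside untreated protein at the same concentration. Include a cysteine-to-alanine mutant, with and without treatment, after checking its fold.

Finally, reconstitute both stripped proteins overnight without oxygen, using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and use anaerobic velocity runs, because the cluster may decay before equilibrium is reached.

Monomer after stripping, a consistently monomeric mutant and a restored colored dimer together indicate cluster-driven pairing. Fit an apo dimer constant only if association persists in the mutant and after metal removal confirmed by elemental analysis.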